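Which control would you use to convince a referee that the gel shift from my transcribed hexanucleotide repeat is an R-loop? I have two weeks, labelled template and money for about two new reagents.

I'd use RNase H. Split one transcription reaction and give half about 5 units for 30 minutes at 37 °C and half buffer alone, then treat both with proteinase K. Collapse of the shift back to the duplex is the evidence a referee expects.

Spend the rest on RNase A, used in about 0.3 M NaCl so that it spares hybrids. The shift should survive, though it may sharpen or run faster. Include untranscribed template, and run three independent reactions.

If you already have RNase A, buy S9.6 for a supershift, as supporting evidence only because it also binds double-stranded RNA. If your repeat is G-rich and some shift resists RNase H, repeat with lithium replacing potassium or sodium to test for a G-quadruplex contribution. Quadruplexes can partly protect real R-loops, though not always, so check with a digestion time course before subtracting that band. It should also vanish if 1 mM ITP plus 4 mM GMP replaces GTP, weakening the hybrid.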